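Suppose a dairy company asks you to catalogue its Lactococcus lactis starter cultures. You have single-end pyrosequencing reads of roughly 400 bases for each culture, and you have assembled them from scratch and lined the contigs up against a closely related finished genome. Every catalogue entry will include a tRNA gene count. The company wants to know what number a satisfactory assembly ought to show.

Begin with the finished relative's count, then remove every tRNA in an rRNA operon or in a repetitive tandem array about a read long or longer. Notice that I said every one. These loci break contigs and commonly disappear outright, so keeping one copy of each gene still overestimates, and more of the same reads will not bring them back. In E. coli K-12 the loss is about half, but your fraction depends on gene arrangement. Check the estimate against your contig breaks, then centre your range on the median of trusted, identically processed drafts.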